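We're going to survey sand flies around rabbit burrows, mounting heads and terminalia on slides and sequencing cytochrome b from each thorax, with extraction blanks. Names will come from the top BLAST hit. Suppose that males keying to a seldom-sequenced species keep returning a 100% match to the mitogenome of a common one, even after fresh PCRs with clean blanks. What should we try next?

Each repeat would retest your side of the comparison while leaving the other side unexamined. A reference is just another specimen, which somebody identified and processed. If the fault lies there, better measurements reproduce it faithfully, and a poorly documented alternative may have no entry with which to challenge it.

The untested party here is the mitogenome. Deferring to it could erase the rarer fly from your survey and inflate the common one. Whether it is at fault remains to be checked, but completeness and perfect identity don't clear it. The tick mitogenome JN248424.2 is labelled Ixodes ricinus, although its 16S region matches I. acuminatus exactly. Whether misidentification or assembly is to blame there is unknown.

So next, compare your sequence with all the other records bearing the common species' name, dividing differing sites by compared sites. One perfect match among otherwise distant records points to that record. Then build a bootstrapped maximum-likelihood tree of just your amplicon, with several independently identified flies for each plausible species, adding vouchers of the rare one. If the mitogenome groups with those, exclude it pending verification. Confirm with COI, which draws on different records. If verified flies of both species share the sequence instead, move to a nuclear marker. Keep the slides, and leave the names provisional until the evidence agrees.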